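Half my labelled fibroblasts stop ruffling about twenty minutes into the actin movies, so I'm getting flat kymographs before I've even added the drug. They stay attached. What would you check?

I'd suspect the imaging light first, because ruffling is an early casualty of phototoxicity and cells can stay attached long after it stops. The quickest check is to move to an unexposed field in the same dish once your cells have stalled, and watch by phase or DIC. If those cells are ruffling, light is the cause. If they have stopped too, compare with an unlabelled dish kept on the stage for the same time.

1. If only illuminated cells stop, cut the light dose about fourfold and shutter between frames. A frame every 3 to 5 seconds in one plane is usually enough for kymographs. Use hardware autofocus, bin the camera if resolution allows, and avoid blue or UV exposure while finding cells.
2. If labelled cells stop even in the dark, suspect the label, especially if the brightest ones stall first. SiR-actin stabilises filaments and keeps accumulating if left in the medium, and even 100 nM can disturb some cells. If that's your label, try the weaker-binding SiR-XActin at 0.5 to 1 µM for about two hours without verapamil. It washes out quickly, so keep it in the imaging and drug media. Effects vary with cell type, so check ruffling against unlabelled cells. With Lifeact or tagged actin, choose dim expressers.
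3. If unlabelled cells stop too, check the stage conditions. Measure the temperature in the dish, since an immersion objective can cool it, and prevent evaporation. Bicarbonate medium without CO2 turns alkaline on this timescale, so supply CO2 or use HEPES-buffered imaging medium. Keep the serum level unchanged, as removing it suppresses ruffling, while fresh serum causes a burst that fades.

Also check that focus hasn't drifted off the thin lamella, which can make an active edge look still.

Before trying the drug again, let dishes settle on the stage for 30 minutes and confirm that vehicle-treated cells ruffle for the whole experiment. A five-minute baseline is usually enough and saves light. Avoid simply selecting the half that keep moving, as that biases the comparison. If fluorescence remains troublesome, phase or DIC on unlabelled cells gives excellent edge kymographs.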